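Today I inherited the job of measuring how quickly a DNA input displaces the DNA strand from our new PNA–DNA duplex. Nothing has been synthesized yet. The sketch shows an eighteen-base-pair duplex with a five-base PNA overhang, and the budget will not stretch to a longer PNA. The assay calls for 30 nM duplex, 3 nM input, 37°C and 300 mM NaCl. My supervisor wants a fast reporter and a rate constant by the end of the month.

The best use of these 23 bases is to move five from the duplex into the toehold, giving ten unpaired and thirteen paired. Five would be nearly enough in an all-DNA design, but on PNA the rate keeps rising through ten. Modest duplex shortening should hardly affect speed, although I must check that the shorter duplex stays closed at 37°C. I will also screen for self-complementary and purine-rich stretches, which invite folding or aggregation.

Next comes timing. I cannot assume DNA's 10⁶ M⁻¹s⁻¹, because even the longer PNA toehold only approaches 10⁵. With R = 30 nM, t90 ≈ 2.3/(kR) comes to 13 minutes at best, and about 43 minutes at 3 × 10⁴ M⁻¹s⁻¹. I will record every 30 seconds for two hours, since these estimates may not transfer exactly to our sequence.

Then I will fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and divide k_obs by R. A repeat at 60 nM should double k_obs. A separately annealed sample will give me the endpoint, because a slow curve can look finished.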